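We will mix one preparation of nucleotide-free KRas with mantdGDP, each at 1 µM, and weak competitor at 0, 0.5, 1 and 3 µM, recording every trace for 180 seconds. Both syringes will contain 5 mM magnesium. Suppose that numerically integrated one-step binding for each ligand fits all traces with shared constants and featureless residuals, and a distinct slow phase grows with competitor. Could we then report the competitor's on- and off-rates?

A magnesium jump on mixing is the obvious concern, but the syringes are matched. I also considered the imposed scheme, since fitted values compensate for missing components. Presetting how many places attract people's memories of dot positions, for example, can mislocate those places. KRas can have its own slow phase, probably from a non-binding fraction converting, which this scheme would credit to competitor release.

Such a phase would appear without competitor, however, and your series includes zero at full duration. In the outcome described, that trace follows one-step binding, with no competitor terms available to conceal a discrepancy. The two reactions would suffice. Report both rates, and divide off-rate by on-rate for the dissociation constant.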